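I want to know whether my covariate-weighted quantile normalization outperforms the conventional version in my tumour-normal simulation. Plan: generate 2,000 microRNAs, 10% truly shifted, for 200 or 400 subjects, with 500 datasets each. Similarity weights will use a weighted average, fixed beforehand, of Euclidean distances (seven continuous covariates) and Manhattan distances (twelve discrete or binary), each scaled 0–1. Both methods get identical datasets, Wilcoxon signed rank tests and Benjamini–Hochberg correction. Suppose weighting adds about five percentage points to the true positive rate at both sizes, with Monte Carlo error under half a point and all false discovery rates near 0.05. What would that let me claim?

My first question is whether the extra detections could come from a more liberal procedure. Normalization shares information across subjects, so it could disturb the null behaviour of the signed rank test. But the truth is known here, and both methods have false discovery rates near 0.05, close to the roughly 0.045 expected from Benjamini–Hochberg with 90% nulls. Five points means about ten more of the 200 shifted microRNAs per dataset, and I would expect a gain that size from looser calling to show up as a visibly higher false discovery rate. It is also more than ten times the Monte Carlo error, on identical datasets.

Next I wonder whether the comparison favours the weighting by construction. The distance mixture was fixed beforehand, so it wasn't tuned to these results. Still, the benefit presumably depends on how strongly the generator links covariates to expression, and how well these distances capture that link. Weaker or different links could shrink it considerably. That limits how far I can generalize, but it leaves the comparison itself intact.

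So I would claim that, under this data-generating model, with 2,000 microRNAs, 10% truly shifted and 200 or 400 subjects, the prespecified covariate-weighted normalization raises the true positive rate by about five percentage points over conventional quantile normalization while keeping the false discovery rate near nominal. I would report the paired difference with its Monte Carlo interval and describe the simulated covariate effects. It outperforms in this simulation, while superiority in real tumour data or under other covariate structures remains to be shown.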